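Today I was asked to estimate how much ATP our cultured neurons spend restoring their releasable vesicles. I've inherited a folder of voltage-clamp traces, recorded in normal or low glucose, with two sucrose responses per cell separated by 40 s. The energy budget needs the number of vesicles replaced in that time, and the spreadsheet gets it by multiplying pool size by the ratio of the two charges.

Hypertonic sucrose can itself push access resistance up, perhaps twofold over this interval. That shrinks the second current, so I could undercount both vesicles and ATP. The factor is only thinly supported, and I need our own values.

I'll look for a test step immediately ahead of each response and calculate resistance as step voltage over peak capacitive current. If those steps are missing, we need fresh recordings. The raw ratios can compare the glucose conditions, provided resistance rises and response sizes match, but I won't enter them as fractions replaced.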